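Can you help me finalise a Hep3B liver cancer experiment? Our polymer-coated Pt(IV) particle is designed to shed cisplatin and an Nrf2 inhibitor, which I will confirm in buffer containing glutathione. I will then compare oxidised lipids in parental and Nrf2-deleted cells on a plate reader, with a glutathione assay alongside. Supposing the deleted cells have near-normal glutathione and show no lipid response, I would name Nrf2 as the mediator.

What catches my eye is that release will be measured only in buffer. That shows glutathione can reduce your compound, but inside cells the job can fall to protein cysteines. Near-normal glutathione therefore would not show that your knockout activates it normally.

The concern comes from HepG2 cells, where removing Nrf2 can wipe out a Pt(IV) particle's peroxidation response without wiping out cisplatin's. Sluggish activation is the probable explanation, and your system deserves the same scrutiny.

First, lay out both genotypes with vehicle, particle and free cisplatin, adding the inhibitor alone and with cisplatin at matched doses. Groups disagree about glutathione dependence and knockout responses to cisplatin, so see what your cells do. Keep the unnormalised baselines, and suspect saturation or general resistance should both drugs fail.

Next, and most importantly, move the release assay into the cells. Extract each genotype early, midway and at the endpoint, quantifying intact prodrug and free inhibitor by liquid chromatography–mass spectrometry, with total platinum from parallel wells.

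Equalise active-drug exposure if the knockout lags, and name Nrf2 only if its response is still absent at equal exposure.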